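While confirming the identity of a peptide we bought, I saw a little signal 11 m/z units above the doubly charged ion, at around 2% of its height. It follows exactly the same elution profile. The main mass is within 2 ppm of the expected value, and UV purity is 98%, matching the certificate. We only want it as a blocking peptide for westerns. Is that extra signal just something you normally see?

Yes, that's almost certainly the sodium adduct, which is routine in peptide electrospray. One of the two protons is replaced by a sodium ion, adding 21.98 Da, and at two charges that appears as a shift of 10.99 m/z units. It forms in the source from traces of sodium in glassware and solvents, which is why it follows the peptide's elution profile exactly. A level of 2% is ordinary, and it doesn't count as a peptide impurity.

With the mass within 2 ppm and the purity matching the certificate, you can go ahead and use it. If the supplier gives no blocking protocol, start with a five- to tenfold excess of peptide over antibody by weight, preincubate for an hour at room temperature, and run an identical blot with unblocked antibody alongside at the same exposure.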